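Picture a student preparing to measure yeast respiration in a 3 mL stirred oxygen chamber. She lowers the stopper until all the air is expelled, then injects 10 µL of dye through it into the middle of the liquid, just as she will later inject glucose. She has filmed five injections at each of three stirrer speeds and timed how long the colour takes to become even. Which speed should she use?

Take the slowest speed that reliably mixes fast enough for her assay, judging by the mean times and their scatter. You would need more if she were dripping reagent through air. With brisk stirring, a fall of a few centimetres can shorten mixing as much as doubling the speed, so height and speed then have to be tested together. But her chamber is full, and her needle ends in the liquid. Nothing falls, and there is no surface for the dye to linger on. Her speed comparison answers the question.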